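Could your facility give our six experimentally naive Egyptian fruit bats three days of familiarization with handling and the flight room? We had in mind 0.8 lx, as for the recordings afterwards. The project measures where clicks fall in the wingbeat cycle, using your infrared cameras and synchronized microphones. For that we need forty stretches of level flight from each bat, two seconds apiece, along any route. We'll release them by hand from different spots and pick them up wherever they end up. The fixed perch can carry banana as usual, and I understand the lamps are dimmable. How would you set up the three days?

A bat leaves the hand, crosses some part of the room and lands. Where might a naive animal go? It could reach the banana perch, but it could just as well circle, cling to a wall or settle near the ceiling. That would matter if the measurement required a repeated path or a particular landing. Here any route counts and the bats are collected wherever they stop, so there is no reason to spend the three days on perch training.

Does the flight yield usable stretches? Two seconds covers several metres, and some releases will give only a climb or a short hop. Those cost another release, while sustained laps may give several stretches. The total is eighty seconds of level flight per bat, collected after familiarization, and varied release points give some control over the space ahead of the animal.

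Next, the flight has to produce clicks. Egyptian fruit bats see well, so might they fly silently? Light can influence their click rate, but they ordinarily use tongue clicks when flying in dim, enclosed spaces, and 0.8 lx gives little reason to expect silence. Familiarizing them at the recording level also avoids a change of conditions when measurement begins.

The clicks and wingbeats then become timestamps. Infrared cameras do not depend on the visible lamps, and the microphones are already synchronized, so neither requires anything further of the animals.

I would keep the room at 0.8 lx on all three days, with banana on the perch as usual. On day one, give each bat brief, gentle handling with a fruit reward, followed by free exploration. On day two, introduce a few hand releases from different spots, collecting each bat where it lands and resting it between flights. On day three, run short individual sessions using the same release and retrieval routine as the experiment. Then start recording as planned, whether or not they have taken to the perch.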